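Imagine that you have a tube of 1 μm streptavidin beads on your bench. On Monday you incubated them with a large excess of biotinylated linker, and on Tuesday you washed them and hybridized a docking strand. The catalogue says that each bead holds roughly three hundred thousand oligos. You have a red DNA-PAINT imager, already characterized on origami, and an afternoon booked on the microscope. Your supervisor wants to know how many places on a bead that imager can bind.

A site announces itself only when an imager lands there, and it does so on average k_on times concentration times duration. Make that product about one. At 10⁶ per molar per second, 600 picomolar for 25 minutes gives 0.9.

Why not trust the catalogue? Because beads like yours can show hundreds of sites, a thousandth of their capacity. Choose your concentration for the catalogue figure and you will see almost nothing. Crowding might explain the gap, but that is untested, and the evidence comes from one product.

So count for yourself. TIRF sees only the underside, so incline the beam and add an astigmatic lens. Take 100 millisecond frames, diluting if spots overlap. Cluster each bead's localizations, and merge those in consecutive frames that fall within the mean lateral uncertainty. Now simulate beads with known site numbers, using your on- and off-rates, plot events against sites, and read the plot backward. Around 360 events would mean around 400 sites.

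Does the answer hold with half the movie, or another concentration? Are noncomplementary beads much quieter? Then report your distribution as origami-equivalent sites, because those checks cannot verify the on-rate you borrowed.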